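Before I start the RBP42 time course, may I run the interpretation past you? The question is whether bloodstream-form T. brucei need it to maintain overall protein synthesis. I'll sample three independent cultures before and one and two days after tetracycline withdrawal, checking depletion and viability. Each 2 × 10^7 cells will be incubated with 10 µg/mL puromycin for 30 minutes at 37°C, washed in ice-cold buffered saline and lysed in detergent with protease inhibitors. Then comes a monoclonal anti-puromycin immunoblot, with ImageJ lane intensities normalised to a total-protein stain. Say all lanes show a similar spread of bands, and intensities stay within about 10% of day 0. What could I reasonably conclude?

I'm thinking about what puromycin labelling relies on. It was developed in mammalian cells and needs drug entry, elongating ribosomes that accept it, and an antibody that distinguishes labelled chains. Bloodstream trypanosomes are puromycin-sensitive and translate actively at 37°C, so the first two conditions fit. A puromycin-resistance marker would weaken labelling, but nothing described suggests one, and it would be shared with day 0.

Could the antibody be binding old, unlabelled protein? To conceal a substantial decline, that background would have to supply much of each lane's signal. A monoclonal against this foreign adduct might recognise a few stray bands, but is unlikely to produce a broad distribution rivalling 30 minutes of incorporation. A lane without puromycin would cheaply confirm that.

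I also wonder whether normalisation could cancel a decline. Total protein mostly reflects the accumulated pool, whereas puromycin marks current synthesis, so a real slowdown should still lower the ratio.

With depletion confirmed, viable cells and unsaturated exposures, I would conclude that overall protein synthesis per unit protein is largely maintained for two days after withdrawal. Normal RBP42 levels are therefore not needed for bulk translation over that period, although effects on particular mRNAs, or later effects, remain possible.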